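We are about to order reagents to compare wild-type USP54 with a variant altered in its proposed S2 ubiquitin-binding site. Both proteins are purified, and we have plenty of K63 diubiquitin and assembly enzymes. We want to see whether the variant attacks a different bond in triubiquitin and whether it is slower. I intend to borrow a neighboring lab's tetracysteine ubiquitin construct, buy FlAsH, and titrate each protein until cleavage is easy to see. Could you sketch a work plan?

Order TAMRA–maleimide instead, and change the construct. FlAsH lowers USP54 activity, and separate titrations would bury that effect in your enzyme doses. You also cannot assume that both proteins would be affected equally, so even their ratio could mislead.

First, build the substrate. Replace the terminal glycine of ubiquitin with a short extension containing a single cysteine, which makes it a proximal-only acceptor. React it in tenfold excess with 180 µM K63 diubiquitin, using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C, until no diubiquitin remains. Recover the triubiquitin by cation exchange and reserve some undyed. Treat the rest with 1.1 equivalents of TAMRA–maleimide in PBS containing 1 mM TCEP. After one hour at room temperature, add DTT to 5 mM, then follow dialysis with size exclusion.

Second, validate it before optimizing either reaction. Pick a working concentration using ordinary unlabeled triubiquitin, beginning at 300 nM enzyme and 3 µM chains in room-temperature PBS with 5 mM DTT. For each protein, compare labeled and unlabeled substrate side by side with Coomassie detection. Should labeling slow the digest, your undyed reserve tests the extension, while ordinary chains plus free dye test the fluorophore. Your conclusion about the variant depends on passing this check.

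Third, map the cut. Withdraw aliquots over 1 to 60 minutes, moving earlier if you miss the start of the reaction. Use 4–12% Bis-Tris gels and record TAMRA before Coomassie. Wild type should first yield fluorescent monoubiquitin and nonfluorescent diubiquitin, which signals proximal cleavage, and that diubiquitin will be slow to disappear. Early fluorescent diubiquitin from the variant would indicate cutting at the distal bond.

Finally, obtain an apparent rate for each protein by fitting its remaining triubiquitin fraction to exp(−k_obs·t). Compare the two at the same enzyme and substrate concentrations.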